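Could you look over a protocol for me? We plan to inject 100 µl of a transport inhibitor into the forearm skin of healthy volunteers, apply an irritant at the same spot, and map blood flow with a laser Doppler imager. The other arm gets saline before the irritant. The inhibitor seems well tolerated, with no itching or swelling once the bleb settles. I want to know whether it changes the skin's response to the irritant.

Add inhibitor-only and saline-only sites, and measure their flare before you interpret the irritant response. Skin that neither itches nor wheals can still be widely vasodilated. Expect about 3 cm² of flare from 100 µl of saline. Including 1 mg of furosemide roughly doubles that, though your inhibitor will need its own estimate.

1. Inject equal volumes on opposite arms, ideally using two inhibitor doses.
2. Image about 25 cm² beforehand and every minute for ten minutes, scoring itch and wheal separately.
3. Count contiguous pixels around the injection that exceed that site's baseline mean plus two standard deviations, and multiply by pixel area.
4. Within each volunteer, at matched times, calculate (inhibitor with irritant − saline with irritant) − (inhibitor alone − saline alone).

Your present design supplies only the first bracket, so the inhibitor's own flare could pass for sensitisation. Read even the full contrast cautiously, since overlapping flares need not add linearly. Findings vary between laboratories, so pilot the unchallenged pair first and use the spread of its differences to set your sample size.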